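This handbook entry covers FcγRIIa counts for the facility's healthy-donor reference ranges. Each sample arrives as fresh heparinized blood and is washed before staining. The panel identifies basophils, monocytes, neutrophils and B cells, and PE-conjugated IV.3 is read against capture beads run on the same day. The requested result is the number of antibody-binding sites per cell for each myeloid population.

1. Chill cells in azide buffer to stabilize receptor numbers, and add validated Fc block to limit Fc-mediated binding.
2. Give every measurement tube unlabeled aglycosylated 2B6 (10 µg/mL, about 15 minutes) to mask FcγRIIb. Otherwise, saturating IV.3 binds that receptor too and inflates basophil counts, even with Fc block.
3. Add saturating IV.3 without washing, so that the mask stays in place.
4. Verify against a tube lacking 2B6, because experience varies between laboratories. Blocking should bring B cells near background and leave monocytes unchanged.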